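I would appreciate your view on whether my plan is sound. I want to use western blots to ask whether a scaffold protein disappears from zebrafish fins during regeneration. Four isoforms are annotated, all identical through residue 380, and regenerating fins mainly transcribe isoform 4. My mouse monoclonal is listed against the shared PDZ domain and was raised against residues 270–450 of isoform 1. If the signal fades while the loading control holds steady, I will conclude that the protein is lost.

A western signal reports only proteins carrying the antibody's binding site, and that site can lie anywhere in the immunogen. Yours includes 70 residues beyond the shared region, so the plan needs a check. A monoclonal against fly Mmp1 misses one isoform despite its shared-domain label, yet detects another with part of the immunizing tail. For your antibody that is a risk, and a switch to isoform 4 could imitate protein loss.

1. Group the isoforms by protein sequence, since different names may hide identical proteins.
2. Align each group with all of residues 270–450. Expect recognition of complete matches. Treat partial matches as uncertain, even if they contain most of the immunogen.
3. If isoform 4 matches partially, express it with a FLAG tag, alongside a separate isoform 1 control.
4. Probe one blot with your monoclonal and rabbit anti-FLAG in separate fluorescence channels. A tag-only band indicates an expressed but unrecognized isoform. Confirm expression with a common-domain antibody.

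If the isoforms your fins make are recognized, proceed. Otherwise, report the antibody as isoform-selective and measure total protein with one raised entirely against shared sequence.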